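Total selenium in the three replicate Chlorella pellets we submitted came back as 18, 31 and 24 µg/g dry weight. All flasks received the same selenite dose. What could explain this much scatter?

My first suspect is inconsistent washing or drying of the pellets. Your relative standard deviation is about 27%, whereas the analysis itself should repeat within 5 to 10%. I'd consider these causes in order:

- Leftover medium adds selenium. Multiply its concentration by the retained volume to see whether this could matter, and wash three times in selenium-free medium.
- Small or damp pellets give unreliable weights. Dry to constant weight, grind, and submit at least 20 to 50 mg.
- The cultures may really differ. Compare final biomass and pH, and rotate flask positions next time. A reddish pellet suggests elemental selenium, formed by the algae or contaminating bacteria.
- Digestion may have been incomplete, which matters especially with hydride generation. Ask for closed-vessel microwave digestion with nitric acid and peroxide.

First ask the lab for the sample masses, blanks, quantification limit and reference material recovery. Then have any remaining material redried, ground and digested in duplicate. Disagreeing duplicates point to subsampling or analysis, while three flasks that now agree point to the original preparation or run. If the same differences persist, they arose during culture or harvest.

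If nothing is left, harvest three portions of one flask alongside your next replicates to separate handling from biology. For now, report 24 ± 7 µg/g (mean ± SD) and keep all three values.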